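A cell biologist would naturally assume that bafilomycin, which blocks the last step of cellular recycling so that turnover can be measured, leaves the first steps alone. Yet it raises an initiation signal in fed cells, probably through oxidative stress. Against that inflated baseline, the response to starvation can look too small.

An electrophysiologist likewise trusts a clean recording. But pipettes can find far fewer connections between rat hippocampal neurons than optical methods do, possibly because nucleotides spilled on approach suppress transmission. In both cases, the means of measurement may be acting on the preparation, controls included.

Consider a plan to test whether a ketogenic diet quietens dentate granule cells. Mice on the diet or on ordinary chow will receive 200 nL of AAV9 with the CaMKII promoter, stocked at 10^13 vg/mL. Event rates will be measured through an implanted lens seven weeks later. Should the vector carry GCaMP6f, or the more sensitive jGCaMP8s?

Like the drug and the pipette solution, the indicator reaches the working machinery in every group, so chow-fed mice need not represent normal activity. The analogies cannot give the direction, but here it is known. GCaMP6s makes granule cells more excitable, jGCaMP8s probably does too, and an apparent calming by the diet might really be suppression of an epilepsy caused by the experiment.

The exposure also lasts for weeks, and endangers the animal. Strong expression of jGCaMP8s or GCaMP6s can cause generalized seizures, typically six to eight weeks after injection, whereas similarly delivered GCaMP6f almost never does. Choose GCaMP6f and accept missing more small events. Pilot dilutions for the full seven weeks with the lens implanted, recording EEG and video weekly, and take the lowest dose that gives usable signals.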